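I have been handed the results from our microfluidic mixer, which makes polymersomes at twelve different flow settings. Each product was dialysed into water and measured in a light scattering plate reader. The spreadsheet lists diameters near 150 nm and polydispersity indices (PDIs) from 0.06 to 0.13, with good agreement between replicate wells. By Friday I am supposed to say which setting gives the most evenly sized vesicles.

Most people would sort by PDI and quote the winner's √PDI as its width. I can't justify that. The plate reader extracts PDI from slight curvature in an intensity-weighted decay, which exaggerates aggregates and underweights small particles. Even my 0.06 sample could be broad, and the order could be backwards. Matching wells show only precision. I'll check each candidate's morphology by transmission electron microscopy, fit a vesicle model to small-angle X-ray scattering data, and rank by radius standard deviation over mean radius. Until then, I'll report uniformity as unestablished.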